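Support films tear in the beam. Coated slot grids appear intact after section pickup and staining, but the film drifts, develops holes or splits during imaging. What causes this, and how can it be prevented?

The likeliest cause is a thin, uncoated plastic film charging and heating in the beam. In order of likelihood, the causes and fixes are:

1. The film is too thin or poorly conducting. Cast silver to pale gold films, roughly 50 to 70 nm, from about 1% Formvar or Pioloform, and add 3 to 5 nm of carbon. Carbon coating can also rescue grids already carrying sections.
2. The beam is applied too abruptly. Irradiate the whole slot with a dim, spread beam for a few minutes, then increase intensity gradually. Keep the objective aperture inserted to reduce charging.
3. The film has pinholes from moisture or old solution. Use fresh solution in dry solvent, and cast at low humidity.
4. Handling has weakened the film or its attachment. Use clean, flat, burr-free grids, grip only the rim, rinse off stain thoroughly and dry overnight.

To tell these apart, image an unused filmed grid, a carbon-coated one and a mock-stained one under the same conditions. Holes present from the outset indicate casting faults, drift cured by carbon indicates charging or heating, and failure only after staining implicates handling.

Test each batch before collecting a valuable series. If tearing continues, use narrower slots or commercial polyimide films, or mesh grids when an uninterrupted view is unnecessary.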